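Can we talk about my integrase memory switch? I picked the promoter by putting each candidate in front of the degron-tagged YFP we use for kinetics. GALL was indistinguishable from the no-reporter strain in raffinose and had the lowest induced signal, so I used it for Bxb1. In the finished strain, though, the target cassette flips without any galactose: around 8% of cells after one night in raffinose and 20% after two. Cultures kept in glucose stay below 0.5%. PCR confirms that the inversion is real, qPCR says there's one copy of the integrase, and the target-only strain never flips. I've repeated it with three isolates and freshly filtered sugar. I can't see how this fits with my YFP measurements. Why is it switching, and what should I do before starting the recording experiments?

GALL is almost certainly leaking in raffinose, below what your YFP could detect. Despite its low induced output, it tends to leak more there than full-length GAL1, probably because the truncation breaks the pair of adjacent Gal4 sites that Gal80 needs for full repression. Glucose masks this by adding repression through Mig1. A degron reporter shows only recent expression, and rare bursts vanish into autofluorescence, whereas a little Bxb1 makes a permanent, inherited flip. Your numbers fit roughly 10% of unflipped cells switching per night, and the glucose and target-only controls point to unrepressed integrase expression.

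Before recording, I would rebuild with single-copy, full-length GAL1 and compare it with your current strain using flipping itself as the readout, since even a tight promoter can allow rare events. Measure the flipped fraction after 0, 24 and 48 hours in raffinose and after your intended galactose pulse, then choose the best ratio. If you screen more promoters by fluorescence, use single-copy YFP without the degron and subtract the signal of reporter-free cells in the same medium.

If GAL1 is not quiet enough, put a degron on Bxb1 or weaken its translation, accepting slower induced switching. For long recordings, the stronger fallback is a second gate, such as an estrogen receptor ligand-binding domain fusion that requires estradiol. Check that the fusion still recombines efficiently.

The present strain may do for short experiments. Keep it in glucose, start from a verified unflipped colony, and allow only a few hours in raffinose, checking that induction has recovered. Include time-zero and matched uninduced samples in every run, and collect into glucose so that flipping tails off before scoring.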